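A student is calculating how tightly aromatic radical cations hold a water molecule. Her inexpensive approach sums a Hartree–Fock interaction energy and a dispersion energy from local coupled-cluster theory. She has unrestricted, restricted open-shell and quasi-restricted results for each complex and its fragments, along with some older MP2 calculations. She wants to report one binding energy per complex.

**Must both terms come from one determinant?**

No. Only dispersion requires a restricted one. She should add dispersion from quasi-restricted orbitals to the counterpoise-corrected unrestricted (UHF) interaction energy, which tends to be more accurate for such complexes.

**Should poor UHF-based MP2 results deter her?**

No. MP2 can rank the references in the opposite order, so it cannot guide this choice.

**When should she consider a restricted reference energy?**

She should consider one only on finding strong spin contamination, with ⟨S²⟩ of the complex or radical off by roughly 0.2 or more.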